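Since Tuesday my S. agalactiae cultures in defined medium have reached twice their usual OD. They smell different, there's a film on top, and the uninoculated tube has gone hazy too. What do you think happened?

Your medium is almost certainly contaminated. Haze alone could be precipitate, but the smell, film and extra OD point to another organism. My bet is Bacillus, which forms surface films and has spores that survive ethanol and inadequate autoclaving.

These are the likely sources, in order:

- The medium batch or one of its stocks is contaminated. Start with anything made or opened just before Tuesday, especially glucose, vitamins and amino acids. Remake suspect solutions, since refiltering leaves behind whatever the contaminant released.
- A sterilisation step failed. Check the autoclave record and whether the filter lot changed, then use a new 0.2 µm unit and freshly sterilised bottles.
- Something is getting in during dispensing. Open new tubes and filter tips, and clean the pipettes and work area with fresh 10% bleach where compatible, followed by a water rinse.

For a quick answer today, Gram stain the hazy blank and the film. Rods or budding yeast confirm an outsider, while chains of cocci in the blank could mean your own strain has also got in. Streak both on blood agar alongside your freezer stock. GBS should give uniform, small grey colonies, usually with narrow beta haemolysis, whereas Bacillus colonies tend to be large and dull.

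To find the source, add about 100 µL of each stock to separate 5 mL tubes of Todd Hewitt broth, keeping one tube as a broth control. Incubate at 37 °C for 48 hours, with a duplicate set at room temperature. If these stay clear, concentrate on the finished medium, tubes and handling. If the problem returns, borrow another lab's medium components and run an autoclave spore test.

Meanwhile, discard the affected cultures and medium, and exclude data from Tuesday onward, along with earlier runs on that batch. Restart from a single colony off the freezer stock. Incubating a sample of each new batch before use and aliquoting your stocks will help prevent a repeat.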